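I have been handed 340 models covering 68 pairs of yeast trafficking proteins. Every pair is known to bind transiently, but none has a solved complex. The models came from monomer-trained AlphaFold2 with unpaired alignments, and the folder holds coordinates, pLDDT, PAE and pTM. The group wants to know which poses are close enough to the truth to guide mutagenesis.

My first impulse is to sort by confidence, but what would that measure? Wrongly docked chains usually still fold well, so whole-model pLDDT is little better than a coin toss. Interface pLDDT is useful, yet it barely improves on pTM. It rivals interface energy for spotting highly accurate poses and falls behind on roughly correct ones, which we also want. Energy should therefore be my main score. It probably works because AlphaFold's wrong poses often have chains that hardly touch.

First I must relax every model, or clashes will dominate the energy. I will use Rosetta FastRelax, constraining backbone and side chains to their starting coordinates, with constraint ramping off. I will include input side chains and extra rotamers (-ex1, -ex2), and allow hydrogen optimisation and His/Asn/Gln flips.

Next I will run InterfaceAnalyzer with REF15 and sort by cross-interface binding energy, most negative first. Anything around −16 Rosetta units or lower is probably correct.

For support, I will average pLDDT over residues within 4 Å of the other chain, entering zero if there are no contacts. Values above about 84, or pTM above 0.8, strengthen the case. Models passing on energy and confidence go first, but middling confidence alone will not remove a good-energy model.

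Other labs have had mixed results, and energy depends on interface size and relaxation protocol, so I need to check this on similar solved complexes. I will choose thresholds that maximise sensitivity plus specificity, bootstrap by complex, and confirm that energy still beats interface area once contact-free models are removed.

My handover should explain that this sorts a pool of known binders. It cannot establish that two proteins interact, and the best score for ordering one pair's five models remains unsettled.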